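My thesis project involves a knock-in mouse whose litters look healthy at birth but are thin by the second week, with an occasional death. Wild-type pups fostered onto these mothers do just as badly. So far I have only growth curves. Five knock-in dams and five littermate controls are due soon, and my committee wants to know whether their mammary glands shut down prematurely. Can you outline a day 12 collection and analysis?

Plan on two primary samples from each mother: thoracic gland #3 and inguinal gland #4. Many protocols use just #4, but the pairs develop under different signals and need not regress together. Markers can be normal in #4 while #3 is involuting and the pups are going short of milk.

1. Equalize the litters, then keep a daily record of deaths and of which nipples are suckled.
2. At dissection, look over all five pairs and photograph them in place.
3. Take #3 and #4 from everyone and weigh them individually. If another gland looks odd, collect it along with the same gland from a control. Never combine positions, swap one for another or reject a withered gland.
4. Put the right glands in fixative and snap-freeze the left, first clearing muscle from #3 and the lymph node from #4. Where the sides look unequal, fix and freeze part of each.
5. Give both positions the whole workup: alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.
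6. Compare knock-in #3 with control #3, and likewise for #4. Your sample size is five per genotype, however many fields you image. Claim a regional effect only if the within-mother gap between positions differs by genotype.

A gland is involuting when alveolar loss comes with increased pSTAT3, increased cell death and reduced pSTAT5. A healthy result at the other position does not cancel that finding, and strong β-casein does not show that pups receive enough milk.

Since some pups die, check whether affected glands were abandoned, as pup loss could be cause or consequence. Sections from virgin and late-pregnant females will help separate regression from failed development. If both positions are healthy, look next at milk composition, ejection and mothering.

Support for this regional difference is still slim, so do not assume that #3 will be the worse gland in your line.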